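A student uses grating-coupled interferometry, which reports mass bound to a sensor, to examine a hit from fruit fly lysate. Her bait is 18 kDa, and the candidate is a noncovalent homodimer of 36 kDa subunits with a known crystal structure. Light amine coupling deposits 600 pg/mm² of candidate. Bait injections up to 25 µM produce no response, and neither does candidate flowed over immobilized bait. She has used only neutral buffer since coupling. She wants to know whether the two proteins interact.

**1. Her key step is to split the immobilized dimer and offer the bait again. Why, and how?**

The bait may recognize the face where the subunits meet. Free subunits in lysate would display that face, but concentrated purified protein is mostly paired, whether it sits on the sensor or flows past it. Reversing the assay therefore leaves the site hidden.

She should inject 10 mM glycine at pH 3 for 30–60 seconds and return to running buffer, moving toward pH 2 only if required. The untethered subunit washes away, leaving its partner exposed.

**2. What readings should she look for?**

First, the immobilized signal must level off near 300 pg/mm², half its starting value. A smaller fall could mean incomplete separation, attachment through both subunits, or dimers that came apart during coupling. If double attachment is likely, she should prepare a sparser surface with gentler activation.

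She then runs bait from 0.05 to 25 µM. With one site per subunit, the maximum response equals the remaining signal × bait mass / subunit mass, giving a ceiling of 300 × 18 / 36 = 150 pg/mm².

**3. How does she reach a verdict?**

Acid can make proteins sticky, so unrelated analytes should ignore the treated candidate, and bait should ignore an unrelated protein treated identically. For independent support, she can flow candidate peptides of 15–20 residues, from inside and outside the interface, over immobilized bait, screening at 20 µM and then titrating. Binding confined to interface peptides supports that location.

She keeps the hit as a monomer binder if the response is specific and concentration dependent. She discards it if a verified monomer surface is also blank. Without verified dissociation, the question stays open.

How often hits behave this way is unknown. The test is unsuitable if the subunit unfolds irreversibly, and a positive proves neither native folding nor a role in the fly.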